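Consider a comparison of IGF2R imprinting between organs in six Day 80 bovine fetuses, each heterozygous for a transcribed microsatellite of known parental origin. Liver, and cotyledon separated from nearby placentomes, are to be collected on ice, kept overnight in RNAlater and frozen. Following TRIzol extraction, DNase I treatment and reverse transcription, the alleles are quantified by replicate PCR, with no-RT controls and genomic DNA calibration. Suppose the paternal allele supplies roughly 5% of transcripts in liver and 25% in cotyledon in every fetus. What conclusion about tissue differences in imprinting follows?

I start from the fact that IGF2R is normally expressed from the maternal allele, so the paternal share measures how incomplete the silencing is. Maternal to paternal ratios of 19 to 1 in liver and 3 to 1 in cotyledon differ about sixfold.

My first worry is that cotyledonary villi interlock with the maternal caruncle, so separated cotyledon will carry some of the dam's tissue. But her transcripts would usually add to the maternal allele or appear as a third allele, making the paternal share smaller or leaving it unchanged. To mimic paternal expression, she would have to carry and express an allele matching the sire's, and supply roughly a fifth or more of the transcripts. That coincidence in all six pregnancies is unlikely, and the dams' genotypes would settle it. Maternal DNA could also skew a calibration made from cotyledon, but a sixfold error would require most of that DNA to be hers, which would be obvious beside liver DNA.

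I also wonder about the assay. Residual genomic DNA would pull the result towards 50%, but it would have to supply over 40% of the template to turn 5% into 25%, and the no-RT controls would reveal that. Stutter and preferential amplification could shift the figures by a few points, but they act on the same alleles in both tissues and are addressed by the calibration.

I conclude that IGF2R imprinting is tissue dependent in these Day 80 fetuses. Expression is almost exclusively maternal in liver, while cotyledon remains maternally biased with substantially weaker relative silencing of the paternal allele. Any maternal carryover probably makes that difference an underestimate. These bulk measurements do not tell me whether all cotyledon cells are partly relaxed or a subset is fully biallelic.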